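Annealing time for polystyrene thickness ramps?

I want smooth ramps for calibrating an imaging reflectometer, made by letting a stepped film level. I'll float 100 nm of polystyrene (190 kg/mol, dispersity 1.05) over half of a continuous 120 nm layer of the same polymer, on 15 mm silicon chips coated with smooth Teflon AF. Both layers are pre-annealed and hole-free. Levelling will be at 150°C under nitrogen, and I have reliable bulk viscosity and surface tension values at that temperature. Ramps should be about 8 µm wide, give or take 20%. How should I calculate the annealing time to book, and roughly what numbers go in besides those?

The usual calculation treats this as capillary flow with no slip at the substrate. For a modest step, the width defined by the steepest tangent is about 3.5(γh³t/3η)^(1/4). With a mean thickness of 170 nm, and illustrative values of 30 mN/m and 10⁶ Pa·s, 8 µm takes roughly a week. Your tolerance allows about 0.4 to 2 times the ideal duration.

That margin absorbs the error from linearising this fairly large step. Confinement should barely alter viscosity, since the coils have a radius of gyration near 12 nm, and elastic stresses relax long before the anneal ends.

The substrate is harder to dismiss. Entangled polystyrene can slip on Teflon AF, multiplying the mobility by roughly 1 + 3b/h, where b is the slip length. Just 60 nm of slip doubles the rate and uses up your margin, while a few hundred nanometres shortens the week to about a day. You cannot safely borrow b from dewetting measurements, because chains can adsorb during a long, gently driven anneal and slip much less than they do at a fast-moving rim. So b is the missing input, and your bulk values cannot supply it.

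Polystyrene also does not wet this coating. Films this thick will not break up spontaneously, but holes can nucleate at defects and grow over days, even in layers that survived pre-annealing. That risks losing usable area, and is another reason to avoid a blind week in the oven.

I would treat the no-slip time as an approximate upper limit and set the booking from one identical pilot chip. Anneal it for about six hours, measure the width by AFM, and multiply the elapsed time by (8 µm/width)⁴. Interrupt it again halfway to that prediction, remeasure in case the rate has changed, and look for holes near the step. I think slip will probably matter at your tolerance, but I would not trust any advance estimate of it to within a factor of two.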